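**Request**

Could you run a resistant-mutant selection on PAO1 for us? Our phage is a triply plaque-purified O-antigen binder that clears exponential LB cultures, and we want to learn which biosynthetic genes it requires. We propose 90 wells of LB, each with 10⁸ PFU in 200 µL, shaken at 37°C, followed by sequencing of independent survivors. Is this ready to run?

**Reply**

A mixed lysate is the usual worry, and your plaque purification answers it.

We also look at the broth, because a selection collapses if sensitive cells show so little receptor that they outlive it. LUZ24-like phages can have this trouble in LB, probably through a shortage of surface Psl, and acetate minimal medium can rescue them. Results differ among labs, so the thing to check is whether the parent clears. Yours does, at the relevant growth phase, and O-antigen phages select mutants readily in LB.

We can go ahead. The right medium is one that gives clearing, kept throughout, which for you means LB. We'll preculture to OD600 0.5, adjust the inoculum until 20–80 wells stay clear, then streak survivors three times and confirm resistance on LB before sequencing them with the parent.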